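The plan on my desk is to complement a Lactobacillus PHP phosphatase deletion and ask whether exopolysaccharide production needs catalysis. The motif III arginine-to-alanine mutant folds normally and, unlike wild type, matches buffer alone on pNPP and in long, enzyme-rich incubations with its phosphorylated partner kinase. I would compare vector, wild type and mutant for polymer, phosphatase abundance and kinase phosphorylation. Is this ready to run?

A single substitution is standing in for complete loss of activity, and weakened enzymes can sometimes satisfy a cell. An overproduced biotin-synthesis enzyme can support growth even without its catalytic serine. Here, such a remainder would make catalytic rescue look like scaffolding.

For that to happen, the mutant must still act on its real target. A PHP metal-binding histidine mutant can do so despite being blank on artificial substrates. But mine is blank on the kinase itself, with ample enzyme and time, which is the evidence that this experiment needs.

I'll run it as written. If the mutant is present at normal levels and fails to rescue, catalysis is probably required. If it rescues while the kinase remains hyperphosphorylated, I have support for a noncatalytic role.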